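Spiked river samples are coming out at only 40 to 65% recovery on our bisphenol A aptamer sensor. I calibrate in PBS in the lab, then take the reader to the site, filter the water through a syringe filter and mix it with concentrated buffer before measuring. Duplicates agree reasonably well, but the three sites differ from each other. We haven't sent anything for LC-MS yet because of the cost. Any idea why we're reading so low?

Most likely your PBS calibration does not match the river water, since organic matter and divalent ions vary by site and can suppress the response. Filter loss comes next, as nylon in particular adsorbs BPA.

At one site, compare these three samples:

- Spike river water after filtering. Low recovery points to the matrix, so use standard addition with three spikes in the linear range, or dilute fivefold if sensitivity allows.
- Spike it before filtering. Any extra loss is on the filter or sediment, so try glass fiber and discard the first few milliliters.
- Measure a PBS standard on site, at the samples' temperature. If it reads low, recalibrate at field temperature or bring samples and sensor to lab temperature. On sensors that read aptamer refolding, temperature may weaken the signal even while binding persists.

Also correct for dilution by the concentrated buffer. If recovery stays poor, try C18 cleanup and send one split sample per site for LC-MS.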